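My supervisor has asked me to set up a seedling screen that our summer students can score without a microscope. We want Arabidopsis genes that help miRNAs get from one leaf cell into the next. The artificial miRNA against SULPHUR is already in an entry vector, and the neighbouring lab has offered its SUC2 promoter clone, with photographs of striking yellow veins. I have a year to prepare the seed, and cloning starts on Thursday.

What would those yellow veins actually tell me? Some of that RNA enters sieve elements through primary plasmodesmata and arrives from older leaves. A seedling with poor secondary plasmodesmata could still look striped, and the students would pass over it.

I need colour to depend on crossing secondary channels. ATML1 gives me that, because the epidermis has hardly any chlorophyll and connects to mesophyll through them. I'll compare several single-locus lines, choose a pale but fertile one, and check that mesophyll P19 reduces its bleaching while binding-defective P19 doesn't.

The students should flag M2 blades that are somewhat greener all over. Waiting for fully green plants would miss the likely hits. We'll quantify chlorotic area per rosette area, then check AGO1 loading and whether the epidermis still silences SULPHUR.

I mustn't bin candidates just for having less amiRNA. If their mesophyll/epidermis ratio is below the parent's, movement is probably affected too.

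This design has too short a record for me to promise a yield, so I'll run a pilot batch first.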